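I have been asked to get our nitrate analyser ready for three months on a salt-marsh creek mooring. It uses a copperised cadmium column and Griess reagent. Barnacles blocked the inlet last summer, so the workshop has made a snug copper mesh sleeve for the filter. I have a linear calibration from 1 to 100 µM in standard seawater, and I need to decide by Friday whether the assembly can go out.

Griess readings depend on a diazonium intermediate surviving to form dye, and Cu(I) apparently destroys it. Creek thiols and chloride probably stabilise leached copper in that state, so this sleeve could cost me 20–90% of my signal while standards look perfect. The column's coating is no reassurance, since it stays metallic.

I'll fit a plastic guard and change polymer filters regularly. Before anyone uses the sleeve, I'll run fresh creek water through both intakes, covering tidal salinities and realistic standing times, and compare the percentage bias, 100 × (sleeved/plastic − 1), with replicate scatter.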